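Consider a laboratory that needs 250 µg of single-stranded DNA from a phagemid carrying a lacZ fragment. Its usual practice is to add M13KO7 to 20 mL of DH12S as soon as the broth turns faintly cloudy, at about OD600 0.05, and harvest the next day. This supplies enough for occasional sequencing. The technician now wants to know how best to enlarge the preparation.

The quantity to increase is the number of cells present at infection. Pouring the usual infected culture into fresh broth seems economical, but with this host and helper it can produce a dense culture with no detectable ssDNA. Secretion may fade as cells divide, although that explanation is unproven. Even without dilution, infection at OD600 0.05 yields several-fold less than infection near 0.6, where the benefit levels off.

The technician should therefore grow 200 mL in selective 2xYT, in a 2 L baffled flask at 37 °C, to OD600 0.6. The helper dose in pfu is MOI × OD600 × 8 × 10⁸ × milliliters, or roughly 4 × 10¹¹ at MOI 4. Larger doses find almost no additional cells to infect. After 30 minutes at rest and 90 minutes of shaking, the culture receives 75 µg/mL kanamycin and shakes overnight at the same volume.

These effects are not seen in every laboratory. Verify them locally by varying infection density and dilution in small cultures, then comparing digested particles on a gel.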